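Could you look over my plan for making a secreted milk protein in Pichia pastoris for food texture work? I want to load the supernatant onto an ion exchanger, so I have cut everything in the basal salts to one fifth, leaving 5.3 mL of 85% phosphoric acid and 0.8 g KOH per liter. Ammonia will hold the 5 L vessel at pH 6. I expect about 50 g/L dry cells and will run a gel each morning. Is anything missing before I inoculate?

Most people would run this as written and react if a gel looked bad. However, proteolysis in this medium can start abruptly and destroy all your product between two mornings.

Your starting ammonium comes from neutralizing phosphoric acid, so dilution has lowered it from roughly 350 to 70 mM. That equals the nitrogen in only 12 g/L of dry cells, and a pH controller does not guarantee its replacement.

1. Before inoculating, add 5 to 6 g/L ammonium chloride, then adjust the pH with ammonia. This step matters most.
2. From the glycerol feed onward, measure ammonium and save supernatant every few hours. Supplement early if ammonium heads toward depletion.
3. Run reducing gels, and harvest when intact protein peaks.
4. Expect about 12 mS/cm of extra initial conductivity, and dilute or diafilter before your column.

The dose rests on limited experience with a few related proteins, and starvation as the trigger is unproven. Lower it only after your own comparison run shows intact product.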